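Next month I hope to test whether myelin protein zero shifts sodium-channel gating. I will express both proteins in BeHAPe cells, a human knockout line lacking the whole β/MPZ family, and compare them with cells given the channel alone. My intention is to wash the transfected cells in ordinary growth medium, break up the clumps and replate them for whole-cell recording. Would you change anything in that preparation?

Switch to conditioned medium for washing, resuspending and replating. These cells stay smooth in it, but fresh medium makes them bleb and become unrecordable. Culture them a week past confluence in IMDM with 10% fetal calf serum, filter the medium at 0.22 µm and refrigerate it. Pipette lightly, shear being a likely additional culprit, then inspect the membranes. If they are smooth, proceed, expecting slow data collection. If blebs remain, compare ordinary trituration against 10 µm mesh with gentle pipetting. Keep whichever seals better, or replace the stock if both bleb heavily.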